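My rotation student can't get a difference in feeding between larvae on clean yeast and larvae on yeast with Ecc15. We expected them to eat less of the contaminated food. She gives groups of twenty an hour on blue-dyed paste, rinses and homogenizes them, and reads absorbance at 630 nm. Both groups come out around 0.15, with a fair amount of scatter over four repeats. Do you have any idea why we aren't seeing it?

My first suspicion is that much of that 0.15 is background. Larval homogenate is cloudy, and scattered light can give a reading that size with no dye at all. Have her process twenty larvae fed undyed paste alongside the usual samples. If they read close to 0.15, the assay isn't yet measuring feeding.

To fix that, homogenize in a small fixed volume, around 200 microliters, spin at top speed for ten minutes, and take the clear liquid from beneath the fat, spinning again if needed. Subtract the undyed blank, or correct each sample for haze with a reading at 750 nm. Check against a dye standard curve, and use about 1 to 2% Brilliant Blue in the paste if the guts aren't obviously blue. Rinse until the wash is colorless, since a speck of paste can outweigh the gut contents.

If the signal is well above background, timing is the next suspect. The response to Ecc15 can take an hour or more to develop, so both groups may fill their guts before it starts. Gut dye also plateaus once they begin excreting it. I'd give them two hours on undyed clean or contaminated paste, then 15 to 20 minutes on the dyed version of the same food. A quick time course on clean yeast will confirm that the signal is still rising at that point. Use age-matched early third instars, avoid starving them first, and match the water and dye content of both pastes.

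Ask what the paste sits on, too. Larvae tend not to leave Ecc15 yeast on plain agar or agarose, apparently because the bacteria need nutrients from the plate to become repellent. Intake may not follow the same rule, but if she uses either, repeat with all pastes rested on LB or apple juice agar for 30 minutes before larvae go on.

It's also possible that the bacteria are too weak, or that larvae respond by leaving while eating normally until they go. Use a fresh, concentrated pellet grown at 29 to 30°C, and count larvae off the patch before collecting all of them. Include caffeine-laced yeast as a control for reduced intake. If that lowers the signal and Ecc15 doesn't, count mouth hook contractions in larvae still on the food. Normal rates there would suggest that any feeding effect is small under these conditions.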